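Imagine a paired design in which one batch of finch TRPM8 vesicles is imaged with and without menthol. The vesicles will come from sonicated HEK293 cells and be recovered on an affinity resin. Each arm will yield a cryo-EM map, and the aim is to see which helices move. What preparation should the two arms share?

Each map averages aligned images, and alignment needs contrast, so both arms depend on the shared specimen. Affinity capture alone leaves avian TRPM8 vesicles with poor signal-to-noise. Size exclusion greatly improves contrast and distribution, an observed effect whose cause is unresolved. It follows that the column belongs before the split. Because vesicles are largely excluded from the bead pores, they emerge first.

Concentrate the eluate, spin at 10,000g for 2 minutes and collect the Superose 6 void peak. Reconcentrate to about 30 µl, divide it, add menthol or vehicle and freeze straight away.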